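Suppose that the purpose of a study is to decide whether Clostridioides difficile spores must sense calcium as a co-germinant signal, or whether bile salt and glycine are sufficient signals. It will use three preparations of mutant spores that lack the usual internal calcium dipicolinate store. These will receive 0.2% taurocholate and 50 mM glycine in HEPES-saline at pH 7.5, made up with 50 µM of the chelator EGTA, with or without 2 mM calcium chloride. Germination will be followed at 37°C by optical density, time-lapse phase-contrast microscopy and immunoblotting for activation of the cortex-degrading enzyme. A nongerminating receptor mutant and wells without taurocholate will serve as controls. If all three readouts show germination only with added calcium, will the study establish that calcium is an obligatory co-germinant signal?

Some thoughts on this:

Removing the internal store makes sense, because otherwise the first spores to germinate would release calcium and help their neighbors. Spores without calcium dipicolinate give a smaller optical change, so density alone could mislead, but microscopy and enzyme activation cover that weakness. Nor am I worried that the chelator will cancel the supplement, since 50 µM EGTA leaves about 1.95 mM of the added calcium available.

The wells without added calcium are harder to interpret. At pH 7.5, EGTA holds free calcium at nanomolar levels or below, and it keeps capturing ions as they dissociate from the spores. Calcium bound to the outer layers or to proteins can therefore drain away throughout the incubation, as can other metals. If the germination machinery needs bound metal to hold its shape or function, these spores could fail despite receiving every necessary signal. Adding 2 mM calcium would refill calcium sites and saturate the chelator, producing exactly the expected rescue. All three readouts lie downstream of that machinery, so they would agree under either explanation. The receptor mutant and taurocholate-free wells would be negative under both as well.

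There is also the question of signal strength. Taurocholate at 0.2% is about 3.7 mM, and only one combination with glycine is being tested. If calcium merely increases sensitivity to those germinants, this dose could fall below the threshold without calcium and above it with calcium. A helper would then look indispensable, particularly over a short observation period.

So no, I am confident that this result would show only a calcium requirement under these particular conditions, leaving an obligatory signal unproven. I would add a chelator-free comparison using thoroughly washed mutant spores in buffer with measured, very low calcium, and test a range of taurocholate and glycine concentrations over longer times in both buffers. Germination without added calcium would argue against an obligatory signal, while continued failure would strengthen the case without fully excluding a structural role.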